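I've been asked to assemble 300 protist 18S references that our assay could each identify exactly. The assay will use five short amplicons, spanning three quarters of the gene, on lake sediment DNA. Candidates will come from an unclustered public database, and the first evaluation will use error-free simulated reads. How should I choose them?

Damage to old DNA is the obvious worry, but simulated reads have none.

What gives me pause is identifying something from a partial view against a crowded catalogue. However much I see, one other entry differing only in the unseen part makes identification impossible. Here the unseen part is a quarter of the gene, and the rivals are all the closely related deposits. If I trusted coverage, I suspect that many of my 300 would have no unique answer, and I'd blame the software.

For 16S, six amplicons covering about 80% of the gene single out only about 40% of unclustered Greengenes sequences, against 21% for V4. That rate needn't hold for 18S, so I'll count. I'll remove exact duplicates, run in silico PCR on the whole database with about two mismatches per primer, and keep only the bases read, without primers. Then I'll group entries matching across all five regions, treating failed amplification as its own state, and choose 300 that amplify and stand alone.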